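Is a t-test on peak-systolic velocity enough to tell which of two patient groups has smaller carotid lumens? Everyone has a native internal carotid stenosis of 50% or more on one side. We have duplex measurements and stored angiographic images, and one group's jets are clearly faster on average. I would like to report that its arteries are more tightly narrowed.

Your faster group might simply have longer lesions. Above approximately 7 mm, added length tends to go with higher velocity even when the opening is unchanged.

Record each narrowing's whole length, L, in mm, and model peak velocity against length over area: PSV = 0.31 × L/A + 2.02, using m/s and mm². Solve for A and compare those rough estimates, reporting how many patients you excluded for velocities near or below 2.02. Support for this varies across centres, so test it on patients with independently measured areas first.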